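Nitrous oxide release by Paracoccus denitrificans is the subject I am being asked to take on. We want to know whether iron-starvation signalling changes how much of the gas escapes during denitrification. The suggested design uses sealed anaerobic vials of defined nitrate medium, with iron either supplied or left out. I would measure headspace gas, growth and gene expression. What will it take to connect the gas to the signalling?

First I need evidence that the signalling is on. In at least one Pseudomonas aeruginosa strain respiring nitrate anaerobically, omitting iron nearly prevents growth but barely induces starvation transcripts, while the Fe(II)-binding protein calprotectin permits growth in replete medium and induces them strongly. Even for that species, results depend on the lab. For Paracoccus, this gives me a reason to test both treatments before trusting poor growth or low cellular iron.

1. I'll choose native markers, since PrrF and pvdS belong to Pseudomonas. Iron-uptake genes are sensible candidates, and I'll verify that they respond in aerobic low-iron cultures.
2. I'll purge stoppered, acid-washed glass vials for 2 h with 5% CO2 in N2, avoiding plastic.
3. I'll borrow the Pseudomonas supplements as a starting point: 10 mM nitrate, 1 mM Ca, 5 µM Fe, 6 µM Zn, 0.3 µM Mn and 0.1 µM each of Cu and Ni.
4. One preculture will seed triplicate replete, iron-omitted and calprotectin-treated replete vials at OD600 0.05, using 10 µM human heterodimer.
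5. I'll compare markers at 8 h initially. The Pseudomonas protocol uses 37°C, but I'll use our strain's usual temperature and adjust the timing to its growth.
6. I'll check for higher nirS in untreated replete cells than in aerobic ones, since calprotectin lowers nir transcripts in Pseudomonas and might here.

Calprotectin also binds copper, which nitrous oxide reductase needs, so extra gas could have nothing to do with iron. I'll test for reversal with 5 µM heme, after confirming that our strain can use it, and exclude heme-regulated genes from that test. I'll also express gas per nitrate consumed.

If neither treatment induces the markers, pre-starvation or a chelator might work and would merit a pilot. If omission induces them strongly, I'll keep it. If only calprotectin does, I'll collect the gas series with calprotectin and its heme control.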